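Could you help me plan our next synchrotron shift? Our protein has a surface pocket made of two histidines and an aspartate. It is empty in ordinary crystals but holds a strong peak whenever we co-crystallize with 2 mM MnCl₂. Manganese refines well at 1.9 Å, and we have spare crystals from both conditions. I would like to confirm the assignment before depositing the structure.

The usual approach is to collect across the manganese edge alone, but even a site that is half zinc gives a roughly threefold jump there. Zinc from reagents, labware or the protein generally binds these ligands more tightly, and it can dominate a site that fills only with MnCl₂.

Start with emission spectra at about 12 keV from both kinds of crystal, and scan each candidate's edge, always including zinc. Then collect low-dose anomalous data from one crystal at 6.50 and 6.60 keV for manganese and at 9.60 and 9.70 keV for zinc. Keep the zinc pair even if time runs short, and bracket the edge of any other metal detected.

Calculate anomalous difference maps with common phases and resolution. For each, take A = f″(S) × site peak / mean sulfur peak, using 0.8 for f″(S) in the lower pair and 0.4 in the upper. The rise in A across each edge, divided by 3.4, roughly gives that metal's occupancy.

If both rise, deposit a mixed site. Assign manganese alone only if adequate data show no competing jump.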